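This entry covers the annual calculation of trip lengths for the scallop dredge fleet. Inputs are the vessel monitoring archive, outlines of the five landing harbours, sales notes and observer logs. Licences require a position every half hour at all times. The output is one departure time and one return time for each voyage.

Infer unrecorded port calls before calculating durations. Units fall silent despite licence conditions, so harbour outlines can merge voyages, and flagged gaps remain unresolved.

1. Map gaps and remove impossible speeds, because both distort boundaries.
2. Draw 10-nautical-mile port zones, smaller where boats dredge or pass, to avoid false calls.
3. Calculate spare time = gap − (d1 + d2)/v from port distances on either side and transit speed. Split inbound-then-outbound gaps that leave time to stop. Tune against known voyages per harbour, because approaches differ.
4. Corroborate with sales notes by vessel, date and area. Replace unreachable ports with the one nearest the last position, since paperwork can be wrong.
5. Time boundaries at the dock, since zone edges omit steaming and gap midpoints include mooring. Add distance/speed for small zones, or mean gap-free transit times by port and direction for large ones.
6. Discard trips of about four records or fewer, usually repeated crossings.
7. Check against observers, allowing an hour, and inspect long voyages for remaining merges. Durations under about 200 minutes are unreliable.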